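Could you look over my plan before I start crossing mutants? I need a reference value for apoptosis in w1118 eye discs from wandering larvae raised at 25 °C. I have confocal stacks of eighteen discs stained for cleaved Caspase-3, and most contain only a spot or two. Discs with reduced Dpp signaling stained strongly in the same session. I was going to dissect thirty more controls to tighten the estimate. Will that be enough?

Use those next larvae for an anti-cleaved Dcp-1 stain. The Caspase-3 antibody can label induced death well while missing the death in normal discs. Your Dpp control therefore cannot vouch for baseline sensitivity, and thirty more discs would carry the same bias.

Start Dcp-1 (Cell Signaling, Asp216) at 1:200, with Caspase-3 on separate siblings because both are rabbit antibodies. Add phalloidin and look just ahead of the furrow, where a band of dying progenitors may appear. Support for that band is thin, and some labs get nearly blank discs for reasons nobody knows, so see what your w1118 stock shows.

Project each stack by maximum intensity, outline the eye field anterior to the furrow, and divide its positive pixels by its total pixels. Hold the threshold and microscope settings constant. If you find signal, knock down *reaper*, *hid* and *grim* together with *optix*-GAL4, which should nearly erase it.

Should both stains come up almost empty, say that little apoptosis was detected with either marker under your conditions. That outcome proves neither failed staining nor an absence of death.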